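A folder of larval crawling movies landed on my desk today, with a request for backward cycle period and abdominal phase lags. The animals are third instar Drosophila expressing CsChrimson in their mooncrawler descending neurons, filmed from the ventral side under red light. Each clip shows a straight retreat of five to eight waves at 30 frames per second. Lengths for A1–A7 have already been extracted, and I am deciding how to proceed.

Phase estimates need several consecutive cycles, which unstimulated larvae rarely provide when reversing. With wild-type animals, that would mean tying a floss filament around the thorax. These clips already hold five to eight waves each, so I can analyze them as they are. I'll take A7's dominant frequency f, report 1/f as the period, and check each segment's coherence with A7 for significance. Dividing unwrapped phase in degrees by 360f gives delays, whose slope across segments gives the lag. I'll describe the behavior as optogenetically evoked.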